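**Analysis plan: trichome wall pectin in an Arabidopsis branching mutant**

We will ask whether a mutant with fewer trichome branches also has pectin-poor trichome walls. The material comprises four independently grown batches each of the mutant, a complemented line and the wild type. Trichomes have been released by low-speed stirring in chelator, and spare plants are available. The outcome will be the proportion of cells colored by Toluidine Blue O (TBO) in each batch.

**Incubation time.** All genotypes will receive at least 60 minutes in TBO. Although bead-vortexed trichomes color in about five minutes, most stirred ones are then still faint or clear and will color only later. The working explanation, which remains unconfirmed, is that intact walls slow the dye. With a brief stain, a fragile genotype could appear rich in pectin and a sturdy one depleted.

**Pilot.** One hour is a workable duration without being a demonstrated minimum. Before the main scoring, we will therefore stain aliquots of each line for 5, 30, 60 and 120 minutes. We will choose a single duration of an hour or more at which the positive proportion is stable in all three lines. If any line is still gaining positives, we will lengthen the series.

**Preparation.** Cells will be washed into phosphate-buffered saline. Using a cut pipette tip, we will combine 20 µL of suspension with 20 µL of aqueous 0.02% (w/v) TBO, a conventional concentration. Samples will be incubated in darkness, rinsed briefly if background color interferes, and mounted in buffer.

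**Controls.** Vortexed wild-type trichomes will serve only to verify the dye. An additional aliquot from every batch will receive Ruthenium Red.

**Scoring.** Under bright field, each cell will be classed as pinkish purple, faint or clear. The positive proportion will be the pinkish purple count divided by the total. We will report all three classes and compare genotypes with the batch as the unit of replication.

**Decision rules.** Pale TBO staining alongside good Ruthenium Red staining will prompt revision of the TBO conditions. Only weakness in both Ruthenium Red and extended TBO staining will count as possible depletion, to be tested by chemical assay. Positive staining will be reported as evidence of acidic polysaccharides. Since every sample has been exposed to chelator, we will not claim that isolation left the pectin complete.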